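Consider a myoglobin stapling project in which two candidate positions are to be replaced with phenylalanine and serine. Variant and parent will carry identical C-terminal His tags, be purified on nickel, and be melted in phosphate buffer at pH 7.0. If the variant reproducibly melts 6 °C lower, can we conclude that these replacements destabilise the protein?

A tag can shift a melting temperature, but both proteins have the same one. A subtler issue in stapling work is that reactive proteins may change during preparation, so that their positions take undeserved blame. Myoglobin with chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine can oligomerize when tagged and nickel-purified, and is best judged after tag-free ion exchange and incubation at pH 8.5.

Although its mechanism is unknown, that is a problem of proteins carrying a stapling electrophile. Ordinary phenylalanine and serine supply none, so this variant has no stapling chemistry to go astray. Purify both proteins on nickel and read the result in the usual way: the two replacements together lower thermal stability.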